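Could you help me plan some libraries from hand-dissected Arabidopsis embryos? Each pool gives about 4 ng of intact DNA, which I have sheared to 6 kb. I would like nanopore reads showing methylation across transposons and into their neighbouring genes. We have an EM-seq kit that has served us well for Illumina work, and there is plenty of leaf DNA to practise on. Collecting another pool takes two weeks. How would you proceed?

The change that matters most is to denature with much more formamide and slightly less heat. Your kit's 20% formamide at 85 °C will produce a library, but with scarce, long DNA you should expect less of it and more duplicates. Heat damage is the likely reason. A 6 kb strand offers many places to break, and any break between the adapters stops it amplifying.

Each percentage point of formamide lowers the melting temperature by roughly 0.6 °C, so going to two-thirds easily makes up for running 5 °C cooler.

1. Include an unmethylated spike-in, ligate adapters and perform TET2/BGT protection as usual.
2. Clean up on beads and elute in just 6.6 µL. If you end up with more, concentrate the whole eluate so that no embryo DNA is discarded.
3. Mix in 13.4 µL formamide, for 20 µL at about 67%.
4. Hold at 80 °C for 10 minutes, then move straight to ice.
5. Add the deamination reagents to that tube, reaching 100 µL, and incubate as usual. Do not purify first or reduce the formamide, because APOBEC tolerates the resulting 13.4%.
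6. Purify, then amplify with a long-range polymerase that accepts uracil, such as KOD One.
7. Remove short products with 0.82–0.9 volumes of ProNex beads, and prepare for sequencing.

Look for a read N50 near 5 kb. Incomplete deamination masquerades as methylation, so check the spike-in. Non-CpG cytosines cannot serve as your control because plants methylate them.

Support for these settings is limited and comes from human DNA, and they may not be optimal. Try both denaturations on 4 ng portions of leaf DNA with equal PCR cycles, particularly if your kit has a different enzyme formulation or smaller deamination volume. Judge duplicates and cytosine coverage at the same depth. Your Illumina protocol can stay as it is, since no benefit is established for short fragments.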